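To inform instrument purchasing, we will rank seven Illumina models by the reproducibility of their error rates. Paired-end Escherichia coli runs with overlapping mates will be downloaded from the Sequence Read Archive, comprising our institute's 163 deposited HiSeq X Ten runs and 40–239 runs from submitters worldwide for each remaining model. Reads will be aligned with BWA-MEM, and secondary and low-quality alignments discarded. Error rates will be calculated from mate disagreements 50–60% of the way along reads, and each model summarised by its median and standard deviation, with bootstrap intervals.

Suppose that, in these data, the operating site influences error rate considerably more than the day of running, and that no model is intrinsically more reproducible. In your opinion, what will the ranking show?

The HiSeq X Ten will very probably rank as the most reproducible model, with the smallest standard deviation, although it has no real advantage.

All 163 of its runs come from one institute, so their spread reflects variation within a site. Every other model is represented by submitters worldwide, adding the much larger variation between sites. For illustration, if the site standard deviation were three times the day-to-day one, those models would look roughly three times as variable. Their order among themselves would mostly reflect their mix of submitters and chance. The X Ten median would likewise partly describe this institute's practice.

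Bootstrapping runs will preserve the imbalance and may make the false advantage look convincing. Mate disagreements are a sensible measure of sequencing error, but they still depend on local loading, maintenance and handling.

The ranking should not guide purchasing as designed. The authors should compare within-site variation across models, using submitters with several runs, and obtain X Ten data from other sites before estimating its overall reproducibility.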